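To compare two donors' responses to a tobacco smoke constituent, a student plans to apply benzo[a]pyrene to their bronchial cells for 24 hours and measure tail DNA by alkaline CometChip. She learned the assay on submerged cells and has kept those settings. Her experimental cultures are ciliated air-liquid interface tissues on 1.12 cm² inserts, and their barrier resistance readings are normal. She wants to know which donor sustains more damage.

These tissues are differentiated, whereas her settings come from monolayers, which tolerate more repair inhibition.

**1. Which setting most needs changing?**

She should reduce the hydroxyurea and cytarabine used to make excision repair visible as breaks. The customary 1 mM and 10 µM raise background in differentiated tissue, narrowing the range in which donors could differ. A better start is 0.25 mM and 2.5 µM, in the basal medium throughout exposure.

**2. How should she confirm that choice?**

Because it rests on one laboratory's experience, she should test both donors at 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, keeping a 100:1 molar ratio to cytarabine. Every level needs vehicle and benzo[a]pyrene inserts. An acceptable pair separates them without cytotoxicity or controls exceeding 20–30% tail DNA.

**3. How much benzo[a]pyrene should that pilot use?**

She needs about 0.57 µg/cm² apically. Multiplying by 1.12 cm² gives 0.64 µg, or 85 µL at 7.5 µg/mL. Lower doses that work in monolayers could leave every condition looking negative.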